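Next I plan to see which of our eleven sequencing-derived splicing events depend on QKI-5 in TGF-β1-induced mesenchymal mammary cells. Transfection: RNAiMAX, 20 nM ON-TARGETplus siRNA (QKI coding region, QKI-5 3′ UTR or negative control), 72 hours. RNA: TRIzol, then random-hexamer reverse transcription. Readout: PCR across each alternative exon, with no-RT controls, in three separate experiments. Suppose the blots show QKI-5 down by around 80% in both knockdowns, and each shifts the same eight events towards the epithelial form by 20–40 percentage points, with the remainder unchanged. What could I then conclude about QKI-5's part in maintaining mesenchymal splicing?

An siRNA directs cleavage of transcripts that match its full sequence, but it can also weakly repress others through its short seed region. Those unintended targets depend on the sequence, so unrelated siRNAs largely share only their intended target. Here, the coding-region siRNA should deplete all the major QKI isoforms, while the 3′ UTR siRNA singles out the QKI-5 transcript.

Could the splicing shifts come from off-target silencing? Two different sequences would each have to hit something else that moves the same eight exons in the same direction by similar amounts. That is very unlikely, particularly with a chemistry designed to reduce seed effects. General stress from the lipid or from 20 nM duplex RNA is shared by the negative control, so it would not explain the difference either. The agreement between your knockdowns points to QKI-5 depletion as the cause.

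You could therefore conclude that QKI-5 is needed to maintain the full mesenchymal splicing pattern at eight of the eleven events. Since the cells were already mesenchymal when you depleted it, this shows a continuing requirement. Shifts of 20–40 percentage points, reproduced in three experiments, are substantial and well within what PCR across an exon can resolve, because both forms are amplified with the same primers in one reaction. The similar result with the isoform-selective siRNA also shows that targeting QKI-5 alone is enough to produce the effect.

The other three events are insensitive to an 80% reduction over 72 hours. They may be controlled by other splicing factors, or the remaining QKI-5 may be enough for them. The experiment establishes dependence, and binding data or motif mutations would be the next step if you wanted to show which exons are direct targets. As it stands, you could report that QKI-5 maintains most of the mesenchymal splicing events you tested.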